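In at least one lake where bacterial ammonia oxidizers outnumber archaeal ones, the apparent effect of acidification on ammonia oxidation depends on how the rate is measured. Lowering pH from about 7.5 to 7.2 gives rates 10–15% below untreated controls when they are calculated from ¹⁵NH₄⁺ and its initial label fraction. Parallel ¹⁵NO₂⁻ isotope dilution shows no decrease. Reading the ammonium result as inhibition therefore risks reporting an effect of the method as biology.

The usual calculation assumes that ammonium's label fraction stays constant. If newly released, unlabeled ammonium dilutes the tracer more in one treatment, that treatment's rate is biased lower. Replicates share this bias, so tight errors offer no protection. Whether unequal dilution explains the lake disagreement is unproven. Acidification could instead cause a real, slight slowdown that the nitrite method masks, since that method counts any new unlabeled nitrite, including any from nitrate reduction, as ammonia oxidation.

The disagreement occurs at both 70 and 290 µM O₂ in dark incubations of about a day near 20°C, with micromolar additions. Whether it extends to other lakes, seawater or other treatments is unproven, but allow for it there too. By default, treat a 10–15% difference based on the initial label fraction as provisional.

To check, measure ammonium concentration and ¹⁵N fraction at the start and end in each treatment's ¹⁵NH₄⁺ bottles. The first correction to try is recalculating rates with each treatment's estimated mean fraction. If this removes the difference, report the corrected rates without claiming inhibition. If the difference survives, dilution does not explain it, so confirm the effect with freshly collected water.

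If you cannot measure ammonium isotopes, paired bottles are a workable alternative at rates around 0.5 µM per day. At a few nanomolar per day, as in some seawater, the nitrite label would barely be diluted, so do not count on this approach there. For every treatment, give one set 1 µM ¹⁵NH₄⁺ plus 1 µM unlabeled nitrite, and another 1 µM ¹⁵NO₂⁻ plus 1 µM unlabeled ammonium. Measure the concentrations and ¹⁵N fractions of nitrite and nitrate at about 0, 5, 17 and 30 hours, and compare the treatment effect between methods. This doubles the bottles, and the nitrite method is not known to be more accurate. If both methods show the decrease, report it as supported. If they disagree, report the effect as unresolved.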